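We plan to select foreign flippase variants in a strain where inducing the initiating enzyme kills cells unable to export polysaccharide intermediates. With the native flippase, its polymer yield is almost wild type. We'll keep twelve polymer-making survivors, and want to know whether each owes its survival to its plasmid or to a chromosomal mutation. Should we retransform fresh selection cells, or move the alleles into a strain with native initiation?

Escape by shutting down the pathway is the usual worry, but your survivors will all make polymer.

More interesting is that you're using a pass-or-fail outcome, which can make feeble activity look complete. Bees likewise extend their tongues to a strong odour whether they learnt it well or poorly, probably because the response has hit its ceiling. Some of your variants may indeed be marginal, and fail under native initiation despite the strain's good yield.

That misleads only if you claim that they work beyond the selection strain. You're asking what caused survival within it, and a weak allele can be the cause. Retransform fresh selection cells, alongside the unmutated foreign flippase, and induce as before. If rescue travels with the plasmid, you have your answer.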